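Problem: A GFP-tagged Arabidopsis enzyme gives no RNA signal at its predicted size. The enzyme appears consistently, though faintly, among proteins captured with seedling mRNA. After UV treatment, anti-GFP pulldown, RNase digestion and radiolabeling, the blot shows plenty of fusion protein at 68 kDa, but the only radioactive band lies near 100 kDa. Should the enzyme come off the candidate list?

Keep it for now. A scarce form of the enzyme could carry the RNA, and reading only the 68 kDa position would miss it.

Diagnosis: Probe the radioactive membrane itself for GFP, exposing long enough to reveal faint species, and overlay the images. Look for a GFP band at 100 kDa. Both signals must be missing from untagged seedlings, and the label must require UV. Label with no GFP counterpart may belong to a partner.

Scoring: Divide each band's background-corrected radioactivity by that band's unsaturated GFP signal. Kinase access to the RNA also affects labeling, so the blank 68 kDa form may still bind.

Further checks: If the upper GFP band occurs without UV, crosslinked RNA does not explain its position, although it could still have formed in the extract. If it requires UV, titrate the RNase and consider a crosslinked partner. Before reporting a subpopulation, exclude cleavage after lysis by comparing fresh, incubated and protease-inhibited extracts. This is especially important for any labeled band below 68 kDa.

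Few precedents exist for such minor binders, so confirm its identity by denaturing repurification and mass spectrometry.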